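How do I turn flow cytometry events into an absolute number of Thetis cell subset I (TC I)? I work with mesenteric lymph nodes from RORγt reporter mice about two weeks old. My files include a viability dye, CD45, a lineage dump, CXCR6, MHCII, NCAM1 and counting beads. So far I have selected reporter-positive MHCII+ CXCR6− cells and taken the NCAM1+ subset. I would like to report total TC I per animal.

Your events come from cells that made enough reporter to cross a threshold. TC I express less RORγt than any other Thetis subset, so at this age and site, expect roughly 40–50% to fall below it. Fix that before doing any arithmetic by removing the reporter gate.

From live CD45+ singlets, keep lineage-negative, CXCR6−, MHCII-high cells. Then select NCAM1+ cells against a fluorescence-minus-one control, which separates TC I from conventional dendritic cells. Count everything in that gate.

Total TC I = gated events × (beads added ÷ beads acquired) ÷ fraction of the sample stained.

Afterwards, view the reporter inside this population, with its threshold set on a reporter-free mouse. A little over half should be positive. If nearly all are, look for a leftover RORγt gate upstream. Give the total and both reporter fractions for every animal.

RORγt-Cre fate mapping would leave most of the missing cells unlabelled. Doubling your old count is also unsafe, because expression can change while cell numbers stay constant. Validate this gate before applying it to other ages, other tissues or inflamed nodes.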